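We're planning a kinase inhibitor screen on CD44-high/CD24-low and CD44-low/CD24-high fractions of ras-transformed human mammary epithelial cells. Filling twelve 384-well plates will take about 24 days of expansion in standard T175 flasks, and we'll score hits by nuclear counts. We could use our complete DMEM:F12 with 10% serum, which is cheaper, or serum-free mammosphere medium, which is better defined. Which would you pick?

Your screen needs two populations to stay alive and distinct through many divisions on a surface. Success at enriching one of them in suspension is poor evidence for either requirement, since selective death can produce enrichment with no stabilising effect at all. If the stem-like flasks become mixed, a compound that kills only stem-like cells will leave plenty of nuclei, and you'll discard a real hit.

That is the risk with mammosphere medium. Once attached in it, these stem-like cells can start yielding epithelial CD44-low/CD24-high cells within 14 days, and the sorted non-stem cells die off. Surprisingly, the serum-containing medium can keep both as sorted for about a month, which covers your schedule. The difference has no established explanation.

I'd therefore pick the complete medium, with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Sort to better than 99.5%, and split each fraction according to its own growth. Because the evidence is thin and other labs don't all agree, confirm CD44 and CD24 weekly and when you plate the screen, using parental cells to place the gates.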